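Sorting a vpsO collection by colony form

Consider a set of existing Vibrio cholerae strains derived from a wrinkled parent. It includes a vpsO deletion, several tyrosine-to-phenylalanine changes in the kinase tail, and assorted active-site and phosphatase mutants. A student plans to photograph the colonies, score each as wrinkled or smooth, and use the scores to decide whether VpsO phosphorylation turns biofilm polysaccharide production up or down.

Base the answer on strains that retain every tyrosine. It is tempting to regard a smooth tail mutant as proof that production needs phosphorylation. Yet in at least one strain background, replacing a particular four of the six tail tyrosines lowers output, whereas disabling catalysis raises it. Overall, phosphorylation inhibits production. The deletion also misleads, since removing the protein nearly abolishes output.

1. Select the parent, a Walker A lysine-to-alanine kinase, a phosphatase deletion and the double mutant.
2. Immunoblot spotted dilutions for polysaccharide. An already wrinkled colony can conceal an increase.
3. Blot for phosphotyrosine and for VpsO, whose abundance also changes in these mutants.
4. Verify loss of phosphorylation in the double mutant, because even the parent may give no signal while its phosphatase is present.

Expect phosphatase loss to raise phosphorylation and lower output, and the dead kinase to override the resulting colony defect. These comparisons do not reveal which tyrosines matter. The student should assign the direction from these four strains and list the tail mutants separately as substitution phenotypes.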